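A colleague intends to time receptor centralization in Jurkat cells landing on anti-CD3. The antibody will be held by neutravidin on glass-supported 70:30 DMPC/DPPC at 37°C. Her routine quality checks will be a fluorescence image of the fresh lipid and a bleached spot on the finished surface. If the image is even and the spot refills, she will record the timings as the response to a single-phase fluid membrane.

The uniformity image is taken before the protein goes on, whereas the cells meet the surface afterwards. In limited imaging on a wafer, this mixture acquires features under 300 nm across once neutravidin is coupled. Their identity, and whether they form on glass, are unknown, and fluorescence would easily miss them.

The refilling spot does not close that gap. Neutravidin on this mixture recovers fully but diffuses about 15% more slowly than on fully fluid bilayers. Jurkat cells also centralize their receptors later on it, which affects the very thing she is timing.

She should prepare her mixture, neighbouring ratios and DMPC on the same glass, matching anchor fraction and fluorescent protein loading. She should then bleach the labelled protein in replicate at 37°C, plot diffusion coefficient and mobile fraction against composition, and find where both match DMPC. Expect that at 80–100% DMPC.

I recommend timing the cells well inside that range, and making no uniformity claim unless atomic force microscopy before and after coupling supports one.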